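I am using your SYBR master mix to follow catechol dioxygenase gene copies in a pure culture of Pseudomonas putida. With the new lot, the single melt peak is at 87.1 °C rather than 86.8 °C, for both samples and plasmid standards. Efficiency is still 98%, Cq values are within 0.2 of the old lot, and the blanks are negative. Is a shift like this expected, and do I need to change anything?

Yes, a shift of 0.3 °C is within normal variation between lots, and you do not need to change your protocol. Melting temperature depends slightly on salt, dye and additive concentrations, and instruments can also vary by a few tenths of a degree between runs.

Your samples and plasmid standards moved together and still give a single peak, which points to the same product melting in a slightly different buffer. With 98% efficiency, Cq values within 0.2 and negative blanks, quantification is comparable between the lots.

Record the lot number and the new peak of 87.1 °C, and recentre the melt acceptance window if your software uses a narrow one. Keep judging sample peaks against the standard on the same plate, and carry on with your measurements.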